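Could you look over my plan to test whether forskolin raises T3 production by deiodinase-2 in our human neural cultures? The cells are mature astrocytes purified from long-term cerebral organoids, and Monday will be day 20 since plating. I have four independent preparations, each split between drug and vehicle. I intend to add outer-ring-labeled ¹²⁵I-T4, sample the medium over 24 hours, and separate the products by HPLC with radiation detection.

Go ahead with medium sampling. It can miss active enzyme in young organoids made mostly of neural precursors, where new T3 may be retained or destroyed before it escapes. Your cells are mature astrocytes, which export T3, so the medium is a suitable place to measure it.

Purify the tracer that morning. Give drug and vehicle wells the same medium, volume and T4 concentration, and incubate cell-free wells alongside them. Take small samples at several times, precipitate protein with cold methanol, and run the diluted supernatants. Measure cell protein at the end.

For each well, subtract the cell-free fraction of counts in T3 from the sample fraction. Multiply by the total pmol of T4 and by two, since half the converted label becomes iodide. Then divide by mg protein and hours. Use an interval over which T3 accumulates linearly and less than a fifth of the substrate is consumed.

Average replicate wells and compare forskolin with vehicle as four pairs. This gives the drug's effect on net T3 output from living astrocytes.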